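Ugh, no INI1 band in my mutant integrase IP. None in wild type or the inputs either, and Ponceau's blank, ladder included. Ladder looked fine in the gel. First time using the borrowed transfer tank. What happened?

Most likely the transfer ran backwards and your proteins went into the buffer. The ladder was in the gel but isn't on the membrane, so this blot says nothing about your IP or antibody. The membrane must sit between the gel and the positive electrode. Check the cassette orientation and leads with the tank's owner, as its colour coding may differ from yours.

If you still have the gel, look for the ladder and stain with Coomassie. A mostly empty gel fits reversed transfer, especially with ladder colour on the paper on the side away from the membrane. A full gel suggests little or no current, so check the lid contacts, electrode wires and buffer. If the orientation was right and the gel is empty, suspect unwetted PVDF, which needs 30 seconds in methanol before going into buffer.

Before risking more IP sample, transfer some ladder and spare lysate with a membrane on each side of the gel, marked in pencil, to see which way things move. For a typical mini tank, use cold Tris-glycine with 20% methanol at 100 V for an hour, expecting roughly 250 to 400 mA. Check by Ponceau before blocking.

Then rerun your leftover inputs and eluates. If you only kept the beads, boiling them again in sample buffer may recover enough to spare you a new IP.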